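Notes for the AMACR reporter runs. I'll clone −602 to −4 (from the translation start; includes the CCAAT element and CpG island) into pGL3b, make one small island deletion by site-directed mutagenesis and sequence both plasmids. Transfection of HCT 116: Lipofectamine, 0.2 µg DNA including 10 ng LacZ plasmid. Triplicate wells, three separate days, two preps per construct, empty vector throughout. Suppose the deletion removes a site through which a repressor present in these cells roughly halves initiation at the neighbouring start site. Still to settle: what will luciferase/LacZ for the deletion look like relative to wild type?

I start with what the reporter counts. Transcripts initiating in the insert run into luciferase, and ending at −4 leaves out the AMACR start codon, so I am not creating an out-of-frame fusion. If the repressor halves initiation, removing its site should roughly double the message and the enzyme.

Could the short fragment mislead me? Missing upstream elements might change absolute activity, but both constructs lack them equally. They would alter the comparison only if repression required a distant partner. Here the repressor acts on a neighbouring start site, and I have kept the CCAAT element and the island, so I have little reason to expect that.

I also wonder about dilution of the effect. Many plasmid copies could titrate the repressor, or other start sites in the island could contribute unrepressed transcripts. If half the wild-type signal escaped repression, I would see about 1.5-fold instead of twofold. Erasing the difference would take nearly complete escape, which nothing here suggests. Empty vector will show whether backbone transcription is appreciable, and the small, constant amount of LacZ plasmid should serve both constructs equally.

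I expect luciferase/LacZ for the deletion to be roughly twice that of wild type, perhaps a little less, with both well above empty vector. I will express it relative to wild type within each day and look for the same rise from both preps. That would support a repressive element at the deleted site in this promoter fragment.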